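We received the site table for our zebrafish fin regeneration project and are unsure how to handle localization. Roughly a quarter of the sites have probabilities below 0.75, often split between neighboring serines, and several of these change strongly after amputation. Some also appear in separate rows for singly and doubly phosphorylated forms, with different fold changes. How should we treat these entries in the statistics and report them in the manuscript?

Keep the ambiguous entries, but reserve residue-specific claims for sites with localization probability of at least 0.75. A quarter falling below that is normal, and uncertain position doesn't make the abundance change unreliable.

1. Collapse ambiguous neighbors supported by the same peptides into one site group, counting shared intensities once. Label it with the peptide range and candidate residues.

2. Keep singly and doubly phosphorylated forms as separate features. A fall in the single form alongside a rise in the double can reflect further phosphorylation, which summing would hide.

3. Remove decoys and contaminants, log2 transform, normalize, and require values in most replicates of at least one condition. Test localized sites and groups together in limma with Benjamini-Hochberg correction, listing on/off cases separately.

4. Adjust for protein abundance if you have it, since regeneration changes cell composition. MSstatsPTM handles this.

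5. Use only localized sites for motif and kinase analysis. Ambiguous groups can go into protein-level pathway analysis, with each protein counted once.

6. Report localized sites and ambiguous groups as separate counts, and include probabilities, multiplicity, fold changes and adjusted p-values in the supplement.

For any ambiguous hit central to the paper, inspect the spectra for site-determining ions, then confirm by targeted MS with synthetic isomers. If it remains unresolved, mutate the neighboring serines both individually and together.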